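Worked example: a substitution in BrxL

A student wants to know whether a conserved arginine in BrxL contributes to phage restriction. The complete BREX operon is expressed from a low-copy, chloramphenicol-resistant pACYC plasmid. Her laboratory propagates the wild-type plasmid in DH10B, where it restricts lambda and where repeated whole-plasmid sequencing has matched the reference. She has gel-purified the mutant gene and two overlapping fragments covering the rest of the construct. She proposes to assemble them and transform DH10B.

The first host deserves thought whenever a plasmid expresses an entire defence system. If a strain tolerates the system poorly, the colonies that grow may be those carrying inactivated copies. Assemblies must then go directly into a strain known to maintain the active operon.

Here, DH10B is such a strain. This particular plasmid keeps both its sequence and its activity in it, so the student should proceed as proposed. There is no reason to survey other hosts.

She assembles the three fragments, transforms DH10B, allows the cells to recover and selects on 25 µg/mL chloramphenicol. She then sequences the whole plasmid from several colonies, since PCR and assembly can introduce errors in any host, and freezes a correct clone.

To measure the effect of the substitution, she plates lambda on cells carrying the mutant, the wild type, an empty vector and a brxL deletion, using at least three biological replicates. Fold protection equals the titre on the empty-vector strain divided by the titre on the strain being tested.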